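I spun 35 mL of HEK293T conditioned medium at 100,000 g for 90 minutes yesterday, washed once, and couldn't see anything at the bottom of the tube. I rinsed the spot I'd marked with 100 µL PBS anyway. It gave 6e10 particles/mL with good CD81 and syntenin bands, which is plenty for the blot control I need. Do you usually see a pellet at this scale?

No, a visible pellet isn't expected from 35 mL of HEK293T medium, especially after a wash. That volume typically yields micrograms to a few tens of micrograms of vesicle protein, which forms at most a faint, translucent film. An obvious pellet at this scale often owes more to serum protein or debris than to vesicles.

Your prep sounds fine. You recovered about 6e9 particles in total, a reasonable yield after two spins, and good CD81 and syntenin bands are just what you need from a blot control. Go ahead and use it. Freeze single-use aliquots at -80°C in low-binding tubes, sized to the loading that just worked, and leave reducing agent out of those meant for CD81, since many antibodies against it need nonreducing conditions.

Next time, mark the tube and resuspend blind exactly as you did. Remove the supernatant promptly, then let the PBS sit on the spot for 10 to 20 minutes on ice before pipetting gently, which helps lift the film without foaming.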